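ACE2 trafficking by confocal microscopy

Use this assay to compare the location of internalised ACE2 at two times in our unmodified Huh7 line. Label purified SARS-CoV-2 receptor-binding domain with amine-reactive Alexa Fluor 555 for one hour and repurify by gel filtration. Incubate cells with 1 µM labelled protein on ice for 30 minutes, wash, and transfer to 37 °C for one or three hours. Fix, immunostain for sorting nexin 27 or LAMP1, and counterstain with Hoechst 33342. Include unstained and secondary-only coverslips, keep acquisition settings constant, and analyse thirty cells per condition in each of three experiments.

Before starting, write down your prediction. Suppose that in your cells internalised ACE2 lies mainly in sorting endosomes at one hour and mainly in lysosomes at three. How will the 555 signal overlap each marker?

The dye follows the receptor-binding domain (RBD), so I first ask whether it will enter with ACE2. Huh7 cells have modest endogenous ACE2, and 1 µM is well above the concentration needed to saturate it, so weaker sites such as heparan sulfate could contribute. To erase the trend, though, that material would have to dominate after washing and also travel somewhere different. Weakly bound protein should wash off preferentially, and whatever enters will generally pass from endosomes to lysosomes too. Competition with excess ACE2-blocking antibody would establish how much signal is specific, since the pattern alone cannot.

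I also wonder about dissociation and digestion. RBD released at the surface will dim the signal, but RBD released inside endosomes should continue towards lysosomes, where ACE2 is supposed to be going anyway. Alexa Fluor 555 tolerates acid, and its charged fragments should largely stay there over three hours.

I therefore predict possibly faint 555 puncta that overlap mainly with sorting nexin 27 at one hour and mainly with LAMP1 at three, with sorting nexin 27 overlap falling as LAMP1 overlap rises. Neither will be complete, because trafficking is asynchronous and the markers sit on membranes around the cargo.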